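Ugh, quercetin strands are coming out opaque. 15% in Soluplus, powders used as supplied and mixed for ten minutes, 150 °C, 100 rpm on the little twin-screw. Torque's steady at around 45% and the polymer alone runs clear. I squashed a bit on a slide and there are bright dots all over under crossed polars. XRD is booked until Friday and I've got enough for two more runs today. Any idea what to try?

Those dots are most likely quercetin crystals that never dissolved. It melts above 300 °C, so it has to dissolve into the Soluplus, and coarse powder does that slowly at 150 °C. The next possibility is that 15% exceeds what the melt can hold. Moisture may add cloudiness, since quercetin often comes as the dihydrate, but bubbles wouldn't explain the bright dots.

1. Before using a run, hold a thin piece of strand between slides at 170 to 180 °C for ten minutes and recheck it under polars. If the dots fade, more heat and time should work. If they barely change, use 10% for the first run.
2. Grind the quercetin and pass it through your finest sieve, ideally 75 µm or below. If it's the dihydrate, dry it at about 120 °C for an hour and weigh afterwards, as it loses roughly 11%. Grind it with an equal amount of Soluplus, then blend in the rest.
3. Run 15% at 170 to 175 °C, keeping 100 rpm and cutting the feed rate by about a third. If your machine recirculates, give it three to five minutes instead. Include kneading blocks if the screws are modular.
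4. Let that result decide the last run. If only a few dots remain, try 180 °C and 150 rpm. If it's still crowded, drop to 7.5 to 10%. If it browns, go back to 160 to 165 °C at the lower loading. If it's clear, repeat it to make more.

You're after a transparent yellow strand that stays dark under crossed polars. Let the squashed sample relax while warm, because strain gives a diffuse glow. If both runs stay speckled, cast films at 5, 10 and 15% from ethanol or acetone to see whether a solvent route does better.

Store everything dark with desiccant, check for degradation by HPLC, and take today's opaque strand and a pinch of unextruded blend on Friday as XRD references.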